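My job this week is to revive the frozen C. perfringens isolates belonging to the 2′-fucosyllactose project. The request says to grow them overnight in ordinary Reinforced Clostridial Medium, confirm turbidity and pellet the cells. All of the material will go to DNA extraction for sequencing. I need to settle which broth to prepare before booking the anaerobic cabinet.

This broth would matter if I were scoring sugar use. C. perfringens that looks negative on 2′-fucosyllactose in its glucose-free version consumes the sugar in yeast-Casitone, so I would test there and measure depletion. Before chasing a lingering negative through more media because of a GH95 fucosidase gene, I would check for a secretion signal and a fucosyllactose transporter, wanting at least one.

But these cultures only supply DNA, and nobody will infer sugar use from their growth. I'll prepare ordinary Reinforced Clostridial Medium as requested.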